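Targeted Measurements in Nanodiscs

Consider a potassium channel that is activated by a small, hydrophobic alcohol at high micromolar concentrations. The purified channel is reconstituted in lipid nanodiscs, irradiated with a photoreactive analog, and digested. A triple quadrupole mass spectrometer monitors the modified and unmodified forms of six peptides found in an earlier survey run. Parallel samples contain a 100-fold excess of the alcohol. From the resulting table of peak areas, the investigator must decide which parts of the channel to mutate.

Protection by the parent raises a site's priority, but its absence leaves the site unresolved. However precise the instrument, simple competition leaves a labeled fraction of (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are the free probe and parent concentrations and Kp and KL are their dissociation constants. If P/Kp is 7 and L/KL is 4, two thirds of the labeling survives at a real site. A cavity that holds both molecules can also escape protection. Proceed as follows.

1. Monitor every confidently assigned adduct. Mark regions that were not covered or monitored as untested.
2. Express efficiency as modified peak area divided by the sum of modified and unmodified areas.
3. Vary the probe over its active range, such as 3 to 100 μM. Early labeling followed by a plateau favors a discrete site, whereas a straight line suggests weak or nonspecific binding. Compare shapes, since heights depend on local chemistry and detector response.
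4. Replicate the competition with little probe, and retest resistant sites at the lowest measurable concentration. Some real sites may resist even then.
5. Rank protected sites that label at low concentrations first. Rank reproducible, unprotected sites that label at low concentrations second, advancing them when structures, simulations or functional data support a pocket. Leave nonsaturating sites and those seen only at high concentrations until last. Demote any site whose domain can be deleted without losing activation.
6. Dock probe and parent in the activated conformation. Allow one or two helical turns, about 5–11 Å, between the adduct and the parent's pocket.
7. Mutate the lining and measure both basal current and activation. Residual activation is a reason to reopen the second rank.

Evidence for missed sites is limited, and some unprotected adducts will be probe-specific or nonspecific, so check that the ranking retains any independently known site. Strict filtering remains adequate when a few confident hits will suffice.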